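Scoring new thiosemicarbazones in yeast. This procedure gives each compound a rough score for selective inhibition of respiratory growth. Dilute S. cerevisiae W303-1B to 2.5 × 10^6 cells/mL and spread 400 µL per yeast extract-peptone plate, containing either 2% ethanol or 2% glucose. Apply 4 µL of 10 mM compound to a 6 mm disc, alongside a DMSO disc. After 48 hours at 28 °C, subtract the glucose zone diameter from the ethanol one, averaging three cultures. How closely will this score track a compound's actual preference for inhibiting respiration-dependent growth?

Yeast must respire to grow on ethanol but can ferment glucose, so a respiratory inhibitor gives a wider zone on ethanol. Could ethanol itself create that difference? At 2% it is a mild stress and is unlikely to react with a thiosemicarbazone. A compound might inhibit alcohol dehydrogenase, but fermentation needs a closely related isoenzyme, so that would tend to affect both plates. An ethanol-specific hit should therefore be an exception. Subtracting the glucose zone discounts general toxicity, although diffusion and solubility affect diameters enough to blur close rankings. The score should track respiratory preference well enough for rough sorting, with clearly positive values marking selective compounds and values near zero marking unselective or inactive ones.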